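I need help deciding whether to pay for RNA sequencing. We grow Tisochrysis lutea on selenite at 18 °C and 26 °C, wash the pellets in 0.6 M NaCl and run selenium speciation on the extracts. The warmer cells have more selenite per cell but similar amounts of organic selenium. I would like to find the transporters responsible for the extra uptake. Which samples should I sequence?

Repeat the speciation with three phosphate-containing washes before you sequence anything. NaCl alone can leave selenite attached to cells, so a change in their size or surface with temperature could look like extra transport.

1. Pool cultures within each temperature, divide them into equal portions and collect the cells by centrifugation.
2. Chill a wash of 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5, plus a version lacking phosphate.
3. Give separate portions one, two or three washes in each solution, at 3,800 × g for 10 minutes at 4 °C. Snap-freeze the pellets.
4. Quantify selenite and organic selenium per cell in the extracts. Rinse liquid cannot reveal what stays attached.

You want selenite to bottom out while the organic signal holds. The recipe has had little testing across species, so if both decline, adjust salinity or spin force.

Then compare replicate cultures using the validated wash. If the temperature gap disappears, external selenite is the likely explanation. If it persists, sequencing both groups is reasonable, although surviving the washes does not prove that selenite is inside.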